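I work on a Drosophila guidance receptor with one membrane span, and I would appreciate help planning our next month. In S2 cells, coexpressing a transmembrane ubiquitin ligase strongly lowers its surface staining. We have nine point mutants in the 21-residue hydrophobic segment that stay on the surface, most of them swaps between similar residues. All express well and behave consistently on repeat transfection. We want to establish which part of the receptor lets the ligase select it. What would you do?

Mutants like yours arise in two ways. A change may remove something the ligase needs, or it may add something disruptive to a helix whose native side chains are otherwise unimportant. Both can give reproducible, well-expressed, chemically conservative hits, so repeating those checks will not settle the matter.

Put your effort first into a receptor with all 21 hydrophobic positions made valine. Retain the anchoring residues at each boundary, the juxtamembrane regions and the cytoplasmic lysines. Check that its surface level is comparable to wild type. If it fails to assemble or get there, it cannot answer your question.

Stain it alongside wild type and a tail truncation that you have confirmed is resistant. For each, compute 1 − (log P − log B)/(log M − log B), using geometric mean fluorescence with ligase (P), without ligase (M) and in receptor-negative cells (B).

A score near wild type means the replaced side chains are dispensable and your nine mutants probably interfere. Any native valines have escaped testing, so check those with a polyleucine version. A score near the truncation supports a sequence requirement, particularly if another ligase can still remove the construct.

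Either way, mutate several residues just outside each end of the span, where a determinant may also lie. Within the span, assess positions with nonpolar and weakly polar replacements. A recognition site should tolerate almost none, with additional effects three, four and seven positions along. Scattered hits that depend on which residue you introduced point toward interference. If the valine receptor resisted, restore candidate residues to it, and be prepared for only slight rescue.

The evidence behind this approach is narrow and does not tell us how common interference is, so let your own construct decide. Staining also cannot prove contact or distinguish failed binding from a failure to meet the ligase. Until the result is in, describe your mutations simply as incompatible with downregulation.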